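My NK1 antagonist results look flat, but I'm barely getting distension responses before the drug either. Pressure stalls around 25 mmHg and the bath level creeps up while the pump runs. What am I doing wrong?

You almost certainly have a leak. The rising bath suggests that infused fluid is escaping into the chamber, and at 25 mmHg it leaves as fast as the pump delivers it. You are barely recruiting high-threshold afferents, so the flat results say nothing about NK1 yet.

To find it, add a little food dye to the luminal solution, pause the bath flow and distend. These are the likely sources, in order:

- A tie is leaking at a cannula. Retie with two silk ligatures over a groove or flared tip, and use a wider cannula if the fit is loose.
- The wall has a hole, often from trimming the mesentery, pinning or inserting the cannula. If it is near an end, advance the cannula and tie beyond it. A hole in the middle usually means a new preparation.
- A connector or cracked tube is leaking into the bath. Replace the tissue with tubing, close the outlet and pressurise to your highest test pressure. It should hold for a minute with the pump stopped. Check too that the outflow tap really closes.

Avoid turning up the pump to overcome the leak, since the stimulus will be inconsistent and any luminal drug will spill into the bath. Once it is sealed, flush out bubbles, zero the transducer at bath height and check it against a manometer.

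For mouse colon, 100 to 200 µL/min against a closed outlet should give a smooth ramp to 60 to 80 mmHg. Repeat every ten minutes until three responses agree within about 15%, then apply the antagonist for 15 to 20 minutes, with vehicle controls in separate preparations.

Even with a good seal, these brief ramps can miss an NK1 effect, probably because they release little substance P. For splanchnic recordings, also test fresh preparations at 1 mL/h: two reference ramps to 40 mmHg, then antagonist or vehicle, then one ramp to 120 mmHg over about ten minutes, normalised to the second reference. This exceeds physiological pressures and is not widely validated, so pilot it with 10 µM aprepitant.

If pressure is restored but firing stays weak, remake the electrode seal or try another bundle, and check oxygenation and temperature. A final application of 1 µM capsaicin will show whether the afferents are alive. I would exclude the leaky runs and make reaching target pressure a requirement before adding any drug.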